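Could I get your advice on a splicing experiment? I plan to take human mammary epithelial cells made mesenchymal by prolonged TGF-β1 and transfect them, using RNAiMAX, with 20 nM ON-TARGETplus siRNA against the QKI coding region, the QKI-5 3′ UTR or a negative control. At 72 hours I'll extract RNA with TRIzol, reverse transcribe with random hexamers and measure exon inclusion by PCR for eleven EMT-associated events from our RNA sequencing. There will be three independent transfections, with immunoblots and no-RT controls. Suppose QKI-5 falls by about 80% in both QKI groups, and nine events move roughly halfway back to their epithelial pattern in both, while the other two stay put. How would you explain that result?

The first question is whether the splicing changes come from losing QKI or from the transfection itself. The negative control accounts for lipid and general siRNA exposure, but each siRNA can also repress unintended transcripts through its seed sequence. For that to explain the result, two unrelated reagents would have to shift the same nine events in the same direction and by similar amounts. That is unlikely, particularly when both remove a known splicing regulator.

A second question is which isoform matters. The coding-region siRNA should deplete all the major isoforms, and even selective loss of QKI-5 can alter QKI-6 and QKI-7 because QKI regulates its own transcripts. However, QKI-5 is the predominantly nuclear form, and targeting all isoforms gives no greater effect than targeting it alone. A major separate contribution from the others is therefore unnecessary to explain these data.

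Finally, knockdown might push the cells towards an epithelial state, changing splicing indirectly. Seventy-two hours allows some secondary effects, but wholesale reversion would be expected to move the other two events as well. Some of the nine could still be indirect targets. Establishing direct regulation would require evidence of binding near the exons, or loss of the response after mutating nearby ACUAAY motifs.

The best explanation is that QKI, chiefly QKI-5, helps maintain the mesenchymal splicing pattern at nine of the eleven events. A halfway shift is reasonable because about 20% of the protein remains, some mRNA made before depletion may persist, and other EMT-associated changes, such as low ESRP1/2 and increased RBFOX2 activity, should largely remain in place. It does not mean that QKI accounts for exactly half of the regulation. The two unchanged events probably depend on other factors, although they could instead need so little QKI that the residual protein suffices.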